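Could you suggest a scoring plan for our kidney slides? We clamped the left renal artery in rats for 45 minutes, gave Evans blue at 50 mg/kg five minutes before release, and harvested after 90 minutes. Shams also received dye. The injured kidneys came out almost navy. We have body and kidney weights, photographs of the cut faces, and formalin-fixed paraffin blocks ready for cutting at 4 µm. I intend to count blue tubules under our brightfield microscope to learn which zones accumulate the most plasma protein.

Make your counts on sections immunostained for albumin. In a thin paraffin section, leaked Evans blue can be invisible by brightfield even when the kidney was navy. Vessels and red cells stay blue, so the labeling looks successful while your tubule count comes out near zero.

1. Cut adjacent sections from every block, including the shams, and reserve one to view unstained.
2. Dewax the others, retrieve antigen and quench endogenous peroxidase. Apply rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C.
3. Add peroxidase-conjugated secondary at 1:400 for 50 minutes, then diaminobenzidine (DAB) for five minutes and hematoxylin for one minute. Tune retrieval and dilution until shams show only light staining in vessels and small tubular droplets.
4. Run no-primary and DAB-only controls on injured tissue, because hemoglobin in trapped cells and heme casts can turn DAB brown by itself.
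5. Call a tubule positive if its lumen is brown or its cytoplasm is diffusely brown. Ignore vessel contents and small reabsorption droplets. Report 100 × positive tubules / tubules examined for each zone, including the corticomedullary boundary, where nearly all may be positive.
6. Read blood entry on the unstained section. Blue red cells arrived during reperfusion, whereas unstained ones were already there. Swollen vessels packed with blue cells suggest trapping. Uncolored glomeruli and capillaries suggest failed reflow and tell you nothing about their barrier.
7. Compare the scores with your photographs and with 100 × kidney weight / body weight. Widespread albumin should accompany blue parenchyma and heavier kidneys.

The evidence for the dye's invisibility is limited and qualitative, so compare the same tubules on a few adjacent slides yourself. Expect many brown ones to be colorless next door. The albumin map will not reveal when the protein arrived or whether it crossed glomerular or peritubular capillaries.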